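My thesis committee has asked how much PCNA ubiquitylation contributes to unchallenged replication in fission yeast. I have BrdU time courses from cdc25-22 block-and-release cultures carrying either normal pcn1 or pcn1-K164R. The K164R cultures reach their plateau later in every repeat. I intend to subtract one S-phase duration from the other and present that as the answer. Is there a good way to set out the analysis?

Subtracting wild type from K164R is the customary calculation, but it overstates the contribution by including harm from the substitution itself. Bulk progression is nearly normal without the ubiquitin ligase Rad18. Similarly, the allele's loss of DNA-bound Polε is not seen without Rad18 or the SUMO ligase Pli1. Tell your committee that K164R impairs replication and probably makes a partly defective clamp.

1. Add rad18Δ, rad18Δ K164R and pli1Δ in your cdc25-22 background. Published findings are mixed, so confirm the pattern there.
2. Measure onset and duration separately, because losing ubiquitylation slightly delays entry.
3. Count only defects common to rad18Δ and K164R that are no greater in the double mutant, and estimate their size from rad18Δ.
4. Sequence BrdU immunoprecipitates. For each 300 bp bin, divide depth-normalised enrichment over unreplicated input by its final value, then multiply by G, the fraction of final dot-blot signal.
5. Fit cumulative normals against G and compare at 0.25, 0.5 and 0.75.

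Look for delayed late regions in rad18Δ, supported by reduced chromatin-bound PCNA and increased single-stranded gaps.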